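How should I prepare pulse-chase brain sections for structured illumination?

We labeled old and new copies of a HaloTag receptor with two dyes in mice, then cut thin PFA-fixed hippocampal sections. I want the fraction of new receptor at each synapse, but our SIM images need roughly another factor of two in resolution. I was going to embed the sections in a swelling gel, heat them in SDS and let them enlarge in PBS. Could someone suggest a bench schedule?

Best answer: Drop the SDS incubation and put the freshly set gel directly into pure water.

Both dyes depend on the receptor to hold them in the gel. Denaturing or digesting it can let them escape, however strong the dye-tag bond is. The size of that loss is unknown, but you needn't risk it. With the recipe below, unsoftened brain swells to about double without cracking and goes no further. PBS would leave you with less expansion and poorer separation.

1. Give sections 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. Shake on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO.
3. Let the gel set in a chamber for 1 hour at 37°C.
4. Trim it, then wash in pure water three times, 1 hour each. Room temperature is reasonable.
5. Mount in a glass-bottom well, pressing a coverslip onto four dabs of silicone grease. If it drifts, precoat wells with 0.2 mg/ml poly-L-lysine plus 1:500 Photo-Flo.
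6. Image with a water objective, sampling as your SIM requires, and confirm that reconstruction preserves relative intensities.
7. Register the channels, segment synapses and subtract local background.
8. Convert each dye to concentration using standards imaged identically, then calculate new/(old + new).

Take a single section through first, because water has not worked for every lab. Thick slices with heavier anchoring and more acrylate and crosslinker can crack, and the reason has not been pinned down, so use these amounts together. Measure landmark spacing before and after, inspect for tears and warping, and compare total background-subtracted signal in matching regions. Expect voxels to be about eightfold dimmer from dilution alone. Heavier fixation, tougher tissue or greater enlargement may still call for softening.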